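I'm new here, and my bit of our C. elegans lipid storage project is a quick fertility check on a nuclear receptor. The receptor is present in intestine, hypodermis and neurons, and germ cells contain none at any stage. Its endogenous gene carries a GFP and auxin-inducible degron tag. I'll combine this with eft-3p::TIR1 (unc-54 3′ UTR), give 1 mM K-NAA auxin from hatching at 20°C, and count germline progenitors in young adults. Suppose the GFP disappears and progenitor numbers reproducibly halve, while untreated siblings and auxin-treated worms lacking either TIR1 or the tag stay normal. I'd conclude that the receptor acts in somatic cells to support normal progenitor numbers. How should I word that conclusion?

The claim is modest, and the question is whether anything besides somatic receptor loss could produce the result. K-NAA is a biologically active compound that also reaches the bacterial food, but treated worms lacking TIR1 or the tag receive the same exposure and remain normal. The potassium added at 1 mM is negligible and is covered by the same comparisons.

TIR1 recruits the worm's own ubiquitin ligase machinery and could have effects of its own when auxin is present. The treated, untagged TIR1 animals answer that objection. The GFP and degron could impair the receptor, or permit some degradation without auxin, but normal untreated siblings show that neither is sufficient to reduce progenitor numbers. Loss of GFP confirms that the intended protein responds. Any undetected remainder would tend to understate the requirement.

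The driver deserves a look because eft-3p with the unc-54 3′ UTR, although used as a somatic construct, does not by itself prove a complete absence of germline activity. That would matter for a protein present in both compartments. Here germ cells contain no receptor at any stage, so stray TIR1 would have nothing relevant to degrade. Treatment from hatching also leaves the mother and embryo unperturbed.

Depletion throughout larval life could affect progenitors through feeding, lipid supply or development of the niche. Those are all somatic routes, so they are possible mechanisms for the stated conclusion and do not undermine it. The proposed sentence names no particular tissue, claims no direct signal and concerns the quantity actually counted.

The conclusion is sound, and I would be confident in it given those results. Write: "The receptor acts in somatic cells to support normal germline progenitor numbers, as its auxin-induced depletion from hatching approximately halved the progenitor pool in young adults."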